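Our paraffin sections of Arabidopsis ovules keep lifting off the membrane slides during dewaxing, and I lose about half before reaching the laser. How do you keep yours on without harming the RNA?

The usual cause is water trapped under the section, so I'd start with more thorough drying on UV-treated slides, followed by gentler dewaxing.

1. Expose the slides to 254 nm UV for 30 minutes shortly before use. This makes the hydrophobic membrane more wettable and improves adhesion.

2. Cut at about 8 µm and spread the ribbons on a little RNase-free water at 40 to 42°C, just until flat. Wrinkles are where peeling begins.

3. Drain the slide, wick away the remaining water, and dry at 37 to 42°C for about two hours. Go to overnight if sections still lift, but check the RNA, since prolonged warmth and moisture degrade it. Avoid baking at 60°C.

4. Dewax in two changes of fresh xylene for 2 to 5 minutes each, lowering and lifting slowly without agitation. Air-dry in the hood and capture that day. Ovules can usually be recognized unstained, so skip rehydration.

5. If losses continue, coat the UV-treated membrane with RNase-free 0.1% poly-L-lysine and dry it fully before mounting. You can also spread ribbons on methanol instead of water, which dries quickly and limits RNase activity, though you should do it in the hood.

Look at how the tissue goes missing. Whole sections floating away point to drying or adhesion. Ovules dropping out while the ovary wall stays suggest poor infiltration, especially if the ribbon has holes or chalky patches. In that case, trim the pistil ends or slit the wall, vacuum-infiltrate the fixative, and extend the wax changes. If the membrane itself blisters, shorten the xylene steps and try another slide lot.

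To settle it in a day, split one ribbon across your current method, UV with longer drying, and that plus poly-L-lysine. Count ovules before and after dewaxing, then check RNA from a spare section of the best condition. If none holds, paraffin tape transfer is a good fallback, provided it suits your capture system.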